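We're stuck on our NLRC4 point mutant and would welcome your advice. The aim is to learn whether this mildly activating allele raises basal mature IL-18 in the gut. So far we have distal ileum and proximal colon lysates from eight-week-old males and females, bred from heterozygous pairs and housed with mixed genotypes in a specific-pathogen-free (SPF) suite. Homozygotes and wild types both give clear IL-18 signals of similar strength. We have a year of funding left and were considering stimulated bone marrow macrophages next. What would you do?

Get the line rederived germ-free, and compare the genotypes there alongside your SPF mice. The clear signal in your wild types is probably mostly induced by commensals, and it is enough to hide a mild allele however well you mix the cages. Removing the microbes should nearly eliminate it, while IL-18 driven by the mutation can remain. Stimulated macrophages may respond alike in both genotypes, so I would not depend on them.

1. Contact a gnotobiotic facility now, because transfer and breeding will use several months of your year. Meanwhile, test serum IL-18 in your colony. An elevation would support the investment.
2. Supply heterozygous embryos for transfer into germ-free recipients.
3. Mate the heterozygous offspring to generate homozygous and wild-type littermates. Leave them in isolators until harvest, and document sterility with both culture and 16S PCR.
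4. Breed a parallel SPF cohort, giving four groups balanced for age and sex. Use your pilot variance to set their sizes.
5. At harvest, save serum and snap-freeze whole ileum and colon after flushing and weighing. Avoid purifying epithelium, where you may detect only precursor.
6. Run every group in the same immunoassay batch, normalized to total protein or weight. Blot individual mice to resolve the 24 kDa precursor from the 18 kDa product.
7. Fit genotype, housing and their interaction separately for ileum and colon. The interaction estimates how much larger the mutant excess is in germ-free mice than in SPF mice.

Before interpreting the mutants, make sure IL-18 dropped steeply in germ-free wild types. Then claim increased maturation only if the mutants' cleaved band is stronger.

There is little evidence yet on how widely this works. Your allele could need microbial ligands, so do not cut the SPF groups to save money. Antibiotics are cheaper, but depletion is incomplete and unvalidated for this purpose. A positive result would still leave the cellular source, caspase-1 dependence and disease relevance open.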